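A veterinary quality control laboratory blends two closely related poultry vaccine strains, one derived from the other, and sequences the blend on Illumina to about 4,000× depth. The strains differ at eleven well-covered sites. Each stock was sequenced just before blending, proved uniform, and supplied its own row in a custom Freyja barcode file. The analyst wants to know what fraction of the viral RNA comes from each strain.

Reads sample genomes, so mutation i has expected frequency f(i) = Σ p(j)g(i,j), where p(j) is genome j's proportion and g(i,j) is 1 if it carries the mutation and 0 otherwise. Freyja substitutes lineage barcodes for g. When real genomes differ from those barcodes, abundance can shift between neighbors, and individual genomes must be fitted instead.

Here the barcodes came from the uniform stocks themselves, so the substitution is exact. Run Freyja as usual, minimizing depth-weighted |observed − expected| across sites, with nonnegative proportions summing to one, and report both fractions.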